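You might think that coral algae preserved in formalin would all take up trypan blue, the dye that marks dead cells. Reportedly, only those dead before fixation do so during brief staining. Nobody knows why the others keep it out. What we can take away is that dying and becoming freely permeable are separate events.

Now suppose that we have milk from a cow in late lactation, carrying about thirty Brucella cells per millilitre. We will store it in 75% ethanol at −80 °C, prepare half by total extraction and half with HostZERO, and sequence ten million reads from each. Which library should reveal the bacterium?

The kit bursts host cells and digests accessible DNA. Put ethanol where the formalin was, bacteria for algae, and nuclease for dye. If you expect every killed cell to admit the enzyme, you will back total extraction, where cow DNA can bury the target altogether.

Expect the depleted library to do better, with perhaps a few hundred target reads. The algae cannot prove that. It is a particular, unexplained fact that selective host lysis can work on ethanol-stored milk, and other species need testing.

So begin with depletion. Pellet 4 mL, clear off the ethanol, resuspend in 200 µL of PBS and deplete before bead beating. Compare target reads with the undepleted half and uncontaminated milk, and check any apparent Pseudomonadaceae enrichment against a sequenced kit blank.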